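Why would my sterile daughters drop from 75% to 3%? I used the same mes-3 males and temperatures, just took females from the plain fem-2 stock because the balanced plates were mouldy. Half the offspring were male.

Changing the mothers probably did it. This sterility seems to need mothers that are both heterozygous for mes-3 and homozygous for temperature-sensitive fem-2, as your balanced females presumably are. Plain fem-2 females have two good copies of mes-3, and the extra maternal MES-3 may let daughters build a germline despite the poorly marked paternal chromosomes, although the mechanism is unknown. Half the offspring being male shows that mating worked, so self progeny aren't diluting your count.

To check, split one batch of males between balanced and plain fem-2 females, matched for age and temperature. For both stocks, shift L4s to 24 °C and use their feminised daughters, then mate and rear at 15 °C. Include the males' heterozygous brothers with balanced females as your baseline. Score about 100 daughters per cross once controls are gravid, comparing only those heterozygous for mes-3. A return to roughly 75% with balanced mothers confirms that the maternal stock matters. If both crosses stay low, genotype the fathers and check the incubator's actual temperature.

You can probably rescue the mouldy stock. Pick a dozen balanced worms onto a clean plate, let them crawl for an hour, then move them again, or bleach gravid adults if the mould persists. Keep them at 15 °C so that they self, check that the markers segregate properly, and allow two or three well-fed generations before crossing. Failing that, thaw a vial.

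Hang on to the 3% result, noting the maternal genotype and temperatures, as it could be a useful control showing that the effect needs a sensitised mother.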